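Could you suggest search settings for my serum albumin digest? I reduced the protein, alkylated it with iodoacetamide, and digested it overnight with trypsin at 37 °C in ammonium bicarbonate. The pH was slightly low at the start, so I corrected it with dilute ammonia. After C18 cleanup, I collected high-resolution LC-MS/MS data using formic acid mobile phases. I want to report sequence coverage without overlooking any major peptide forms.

Run a standard tryptic search, with carbamidomethylation of cysteine fixed and oxidation of methionine variable. Those settings fit the chemistry you describe.

A pH correction would change my advice if it involved a trialkylamine. Even new or redistilled bottles can hold aldehydes that condense with peptide N-termini, adding 12.000 Da with trimethylamine, 26.016 Da with triethylamine or 40.031 Da with tripropylamine. I would then search for the relevant shift and pretreat future reagent with a primary amine such as n-propylamine. You used ammonia and ammonium bicarbonate, which have no alkyl groups to give those aldehydes, so neither measure is needed.

Search against the appropriate species database, with common contaminants and decoys included. Allow two missed cleavages and a precursor tolerance of about 10 ppm, and set the fragment tolerance to suit your analyzer. Add variable asparagine deamidation, which is common after a warm overnight digestion. Filter to a 1% false discovery rate. Finally, divide the number of residues covered by accepted peptides by the length of the mature protein, and report that as your coverage.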